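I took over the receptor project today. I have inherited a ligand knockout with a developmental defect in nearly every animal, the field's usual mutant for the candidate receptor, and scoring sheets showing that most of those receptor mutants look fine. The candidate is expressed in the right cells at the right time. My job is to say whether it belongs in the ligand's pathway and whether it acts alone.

Alleles that everyone calls null sometimes make enough protein to keep most animals normal. So these sheets cannot yet justify dropping the candidate or invoking a backup. A double mutant won't help either, since a partial allele can be worsened from inside or outside its pathway.

I'll start by looking up the lesion. If it only hampers transcription, I should be suspicious. Then I'll blot the affected tissue at the stage when the defect arises, beside wild type and a confirmed null if one exists, checking which products my antibody sees. RNA levels can't answer this.

If any doubt remains, my priority is a coding deletion with protein loss verified. No other gene gets my time before that.

I'll score its penetrance and severity alongside the inherited allele, the ligand knockout and wild type, then confirm with another marker and a rescue. If it equals the ligand knockout, I have support for one pathway and no gap to explain, though no proof of binding. If it stays milder, I'll use it to build doubles.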